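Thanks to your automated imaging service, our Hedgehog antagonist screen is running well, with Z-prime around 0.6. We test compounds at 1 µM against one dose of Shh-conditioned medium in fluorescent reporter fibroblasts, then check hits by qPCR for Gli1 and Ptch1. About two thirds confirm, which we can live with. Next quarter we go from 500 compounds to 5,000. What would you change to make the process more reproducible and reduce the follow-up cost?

I would add a cheap imaging triage step before qPCR. Retest hits in triplicate, then run survivors as eight-point, threefold dilutions from 10 µM. Use nuclear counts to flag toxicity, starting at about 25% cell loss, and counterscreen against a constitutive fluorescent reporter to remove quenchers and general expression inhibitors.

For qPCR, test Gli1 and one reference gene at a single nontoxic dose, directly from lysates. Save Ptch1 and fresh powder for the best few members of each chemical series.

The main reproducibility risk is the conditioned medium. Make one pool for the whole campaign with 30% spare, freeze single-use aliquots, and use it near its EC80. Recombinant Shh is an alternative if you can't make enough. Bank cells at one passage and standardize confluence and the switch to about 0.5% serum, since the response depends on cilia.

Keep 1 µM and your current plate format, as a Z-prime of 0.6 is good. Spread vehicle and vismodegib controls across every plate, normalize per plate, and repeat plates below about 0.5. Before scaling, run a subset of your original 500 on two days, including confirmed and failed hits, to set your triage cutoffs.

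Expect many hits to target Smoothened. If you want other mechanisms, retest against low and high SAG, where a large potency shift points to Smoothened antagonism.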